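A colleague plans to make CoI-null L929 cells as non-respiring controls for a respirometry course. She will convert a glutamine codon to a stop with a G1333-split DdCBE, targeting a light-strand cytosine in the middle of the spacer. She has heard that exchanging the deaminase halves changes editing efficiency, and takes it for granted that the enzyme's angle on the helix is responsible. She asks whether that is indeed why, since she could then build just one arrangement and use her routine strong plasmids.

In 3T3 cells, central cytosines do edit better with G1333-C on the opposite-strand TALE. Her geometric explanation is plausible but remains a hypothesis, and cannot guarantee the outcome in L929. She should favour G1333-C on the heavy-strand TALE, but compare both arrangements after a week. Strong expression also causes stray mitochondrial edits. T2A plus a 3′ hammerhead ribozyme suppresses these in 3T3 cells, with two- to threefold less target editing. She should express that version stably for four weeks or more, sequence the whole mitochondrial genome against untreated cells, and give the class a clean, nearly homoplasmic line.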